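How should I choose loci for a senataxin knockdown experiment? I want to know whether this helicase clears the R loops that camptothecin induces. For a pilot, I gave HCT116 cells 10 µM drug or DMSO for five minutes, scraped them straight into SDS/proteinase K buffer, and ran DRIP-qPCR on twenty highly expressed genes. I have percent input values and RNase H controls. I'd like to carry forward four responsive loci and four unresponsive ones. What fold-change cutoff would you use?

Repeat the pilot with a 15-minute drug washout before choosing any cutoff. Your present harvest could put responsive loci in the unresponsive group.

Camptothecin holds topoisomerase I (Top1) on DNA with one strand cut. SDS denatures the enzyme before it can close that cut, leaving permanent nicks near the induced R loops. These probably allow the hybrids to unwind during extraction. Brief gains can vanish altogether, and lasting ones shrink. DMSO samples have few such nicks, so dividing by them does not remove the error.

1. At five minutes, aspirate the drug and rinse with warm PBS.
2. Incubate in prewarmed, drug-free medium for 15 minutes at 37°C so that Top1 can reseal. Give the DMSO dishes exactly the same interval.
3. Aspirate, add room-temperature SDS/proteinase K buffer, and scrape.
4. Extract as usual, adding a hybrid-containing spike-in before immunoprecipitation.
5. Divide each locus's percent input by the spike-in's, then divide treated by DMSO. Report both pulse and washout times.

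Neither the spike-in nor RNase H can reveal hybrids lost during extraction, so they cannot repair the old ranking.

The timing rests on selected loci in human cancer lines, and the nick explanation is inferred. Include directly lysed dishes, expecting smaller gains there. To check resealing, lyse spare dishes in 1% SDS without proteinase K, sonicate, and precipitate on ice with 0.1 volume of 2.5 M KCl. Wash and deproteinize the pellet, then quantify your loci. If they remain enriched after washout, find the shortest interval that brings them near baseline, since hybrids may decay too.

Finally, choose responders whose gains are reproducible after washout, and nonresponders whose ratios stay tightly around one. Confirm both groups by crosslinking at the end of the pulse and immunoprecipitating catalytically inactive RNase H1 (R-ChIP), which shows whether the gains preceded the washout.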